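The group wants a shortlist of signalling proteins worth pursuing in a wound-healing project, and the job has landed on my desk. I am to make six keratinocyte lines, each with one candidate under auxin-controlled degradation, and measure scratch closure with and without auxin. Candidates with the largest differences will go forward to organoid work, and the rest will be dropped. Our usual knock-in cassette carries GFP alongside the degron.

What worries me is dropping a good candidate. GFP may partly cripple some of these proteins. Wherever closure needs nearly full activity, the vehicle wells would already be defective, and an important protein could rank last. Seeing the green disappear wouldn't warn me, nor would an auxin effect on proliferation.

Nobody needs live images of the targets, so my donors will add only a linker, minimal degron and HA. I can sort on transient fluorescent Cas9, clone, genotype, and time the depletion on HA blots.

Before ranking, I'll run each line beside its untagged parent in the scratch assay, with and without auxin, in at least three biological replicates. Calling untreated parental closure P, tagged vehicle closure V and tagged auxin closure I, I want 1 − V/P near zero and a parent that ignores auxin. Only then will I rank by 1 − I/V.

The case for blaming size is slim, and HA lines can fail too. Any candidate with low V and similar I gets a relocated tag or an independent perturbation before I drop it.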